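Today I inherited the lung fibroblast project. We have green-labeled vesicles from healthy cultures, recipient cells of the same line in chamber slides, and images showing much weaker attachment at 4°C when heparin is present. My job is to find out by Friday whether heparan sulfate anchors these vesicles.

I must leave room for the signal to climb. Heparin competition cannot establish what native heparan sulfate does, and removing it from either fibroblasts or their vesicles can double attachment or a little more. I will digest each side separately with heparinases, confirm removal, and choose exposure on a digested pilot, keeping detection linear from a tenth to five times the mock signal. Otherwise, saturation could hide a gain. More binding will point to a barrier, and less to an anchor. Findings vary between labs, so I must check the direction in our line.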